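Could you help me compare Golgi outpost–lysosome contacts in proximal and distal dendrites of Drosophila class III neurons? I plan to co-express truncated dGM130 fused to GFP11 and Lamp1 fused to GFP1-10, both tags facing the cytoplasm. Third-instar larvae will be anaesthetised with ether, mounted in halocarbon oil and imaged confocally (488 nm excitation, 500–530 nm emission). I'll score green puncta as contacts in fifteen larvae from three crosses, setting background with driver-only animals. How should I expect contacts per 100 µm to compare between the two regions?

I first wonder whether a green punctum could appear without the fragments meeting. GFP11 has no chromophore and GFP1-10 is essentially dark alone, so neither should give countable spots. Driver-only larvae cover autofluorescence, and both tags face the cytoplasm, as complementation requires.

Could they meet on the same membrane? New Lamp1 passes through the Golgi, so some might. But that passage is brief compared with its residence on lysosomes, and much of it occurs in the soma. It would have to supply a large, regionally biased share of dendritic puncta to reverse the comparison. I think that unlikely at moderate expression, and a lysosomal marker alongside a Golgi marker would check it.

Complementation is also effectively irreversible, so it can stabilise brief encounters. That probably inflates absolute counts and rules out inferring contact duration, but it acts in both regions and still requires the partners to meet.

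I therefore expect more contacts per 100 µm proximally, because Golgi outposts and lysosomes tend to be more plentiful in the thicker branches near the soma. I would compare the regions within each larva and report the counts as a relative index of accumulated contacts. Claiming that each proximal outpost makes contacts more readily would require normalising to organelle density.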